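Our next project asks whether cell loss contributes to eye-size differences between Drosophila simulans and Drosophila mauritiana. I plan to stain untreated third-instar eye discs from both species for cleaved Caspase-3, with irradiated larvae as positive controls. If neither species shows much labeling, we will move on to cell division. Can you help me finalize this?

A quick reading of two blank samples would dismiss cell loss when the antibody might simply have missed it. Irradiated controls can't settle this, because Caspase-3 staining can detect induced death and overlook natural death.

In melanogaster, cleaved Dcp-1 can reveal a band just anterior to the furrow that Caspase-3 misses. The evidence amounts to a comparison of images, not every lab sees the band, and your species may behave differently.

Test both antibodies on separate sibling discs from each species, starting with Dcp-1 at 1:200 and Caspase-3 at 1:500. Include melanogaster and keep the irradiated controls. Measure the positive fraction anterior to the furrow on maximum projections, with constant settings and threshold.

In melanogaster, check that optix-GAL4 driving reaper/hid/grim RNAi nearly eliminates any band. This knockdown also enlarges eyes, so cell loss deserves attention, although it won't validate the stain in your other species.

If Dcp-1 reveals bands, compare them provisionally. If both markers stay blank, run TUNEL before moving on to division.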